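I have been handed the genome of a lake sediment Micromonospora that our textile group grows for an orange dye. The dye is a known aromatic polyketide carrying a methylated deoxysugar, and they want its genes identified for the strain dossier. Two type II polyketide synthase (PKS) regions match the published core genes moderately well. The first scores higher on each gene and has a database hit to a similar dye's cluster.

What do those scores tell me? They mostly describe ancestry, because very similar core enzymes serve pathways with different products. The second region could score lower everywhere, lack that database hit, and still make our dye.

The sugar should be more informative. I will collect characterized proteins for its synthesis and methylation, run tblastn against the full assembly, and look for intact genes grouped near a glycosyltransferase.

Suppose they fall in the second region, beside a complete minimal PKS. I would be tempted to let the first region build the backbone and the second decorate it. But the second already has backbone machinery, so my starting hypothesis must be that it makes everything. I need a partner only if a function is absent or an experiment requires one. If both regions carry the sugar genes, I will write "unresolved."

Other groups have had mixed results with this logic, so I must test it here. I will compare both regions' expression in orange and unpigmented cultures, then request a ketosynthase knockout and complementation.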